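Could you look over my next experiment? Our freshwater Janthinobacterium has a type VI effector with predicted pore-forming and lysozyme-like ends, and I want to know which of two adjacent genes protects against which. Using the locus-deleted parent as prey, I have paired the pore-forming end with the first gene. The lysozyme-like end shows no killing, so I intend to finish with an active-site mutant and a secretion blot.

Repeat the mapping in a susceptible second species, using an attacker cleared of its other antibacterial effectors so that they cannot mask the result. Your parent strain may survive a working lysozyme-like domain without immunity, which neither planned control would reveal. Precedents are few, so test it directly. Check laboratory E. coli for sensitivity by periplasmic expression, and confirm that the attacker still secretes each truncation. Then challenge prey carrying vector, either gene, or both. If only the second gene blocks killing by the lysozyme-like end, you have the missing pair.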